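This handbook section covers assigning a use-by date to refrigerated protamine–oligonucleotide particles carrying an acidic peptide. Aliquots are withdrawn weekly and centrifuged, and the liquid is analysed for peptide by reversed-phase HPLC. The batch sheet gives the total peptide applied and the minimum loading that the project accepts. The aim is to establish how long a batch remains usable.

1. Remove particles before adding anything, because extra protamine could change binding.
2. **Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant.** Where protamine is scarce, acidic peptide can remain in the HPLC and elute next run, despite a stronger gradient. Water-only standards can therefore exaggerate leakage and expire good batches early.
3. Confirm clear mixtures and separate peaks, since precipitation or coelution invalidates the reading.
4. Run the top standard with and without the addition, each followed by protamine alone. Negligible peptide after the treated standard shows that carry-over is controlled.
5. Verify recovery from supernatant and constant area up to the highest total protamine, which may change during storage. The 75 µg/mL addition has limited support, so increase it if carry-over persists or area rises.
6. Calibrate each session with at least four duplicated levels, entered at pre-addition concentrations so that dilution cancels.
7. Calculate loading (%) as 100 × (1 − free / applied). Assign the last time point before loading falls below the limit.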